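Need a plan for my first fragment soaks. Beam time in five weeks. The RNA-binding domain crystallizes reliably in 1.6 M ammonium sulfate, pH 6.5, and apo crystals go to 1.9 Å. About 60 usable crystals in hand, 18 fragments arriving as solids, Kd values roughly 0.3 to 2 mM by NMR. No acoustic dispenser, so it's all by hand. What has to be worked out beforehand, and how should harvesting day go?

Work out one solution that keeps crystals intact, dissolves fragments and cryoprotects, so you can freeze straight from the soak. Budget 12 crystals for tests, 36 for duplicate soaks and 12 for controls and repeats, and set more trays now.

Settle these in the first three weeks:

- Check that the binding site is accessible in the apo lattice. Sulfate often occupies RNA phosphate sites, so if it blocks yours, try transferring into sodium malonate at pH 6.5, which also cryoprotects at around 2.5 to 3 M.
- Otherwise, start with buffered 1.8 M ammonium sulfate and 20 to 25% glycerol. Test 5 and 10% DMSO for one hour and overnight, judging by diffraction if possible. If DMSO damages the crystals, try 50% PEG 400 as the stock solvent, checking a crystal-free drop first because PEG can separate out in high salt.
- If DMSO is tolerated, make 500 mM DMSO stocks and aim for 25 to 50 mM soaks, since ten times Kd gives roughly 90% occupancy. High salt lowers solubility, so use the saturated supernatant if a fragment precipitates.

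Harvest several days before shipping, with pucks labelled and a sample sheet ready. Move two crystals into each 2 µL soak, seal over matching reservoir, and stagger starts by ten minutes. Use the longest soak they tolerated. Open one well at a time, because salt crystallizes quickly, then loop, plunge and record the position. Freeze several solvent-only controls for map comparison.

If crystals crack, retry shorter at a quarter of the concentration, then fall back on co-crystallization.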